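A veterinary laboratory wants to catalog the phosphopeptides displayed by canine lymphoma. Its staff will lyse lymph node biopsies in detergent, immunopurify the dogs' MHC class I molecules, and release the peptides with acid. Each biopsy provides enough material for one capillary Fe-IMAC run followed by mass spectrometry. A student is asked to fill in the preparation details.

Which cleanup should the student choose, and why? Hydrophilic interaction chromatography suits these samples, because C18 risks losing polar peptides while passing along detergents and polymers that weaken ionization.

How is it performed? Load and wash a polyhydroxyethyl aspartamide tip in 90% acetonitrile/20 mM ammonium formate (pH 3), then release peptides with 50% acetonitrile/0.2% acetic acid.

What else protects the enrichment? Including 100 U/mL Benzonase and 2 mM MgCl₂ during lysis prevents DNA clogs. After cleanup, two esterifications lasting only 15 minutes apiece stop carboxylates from binding iron while limiting side reactions.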